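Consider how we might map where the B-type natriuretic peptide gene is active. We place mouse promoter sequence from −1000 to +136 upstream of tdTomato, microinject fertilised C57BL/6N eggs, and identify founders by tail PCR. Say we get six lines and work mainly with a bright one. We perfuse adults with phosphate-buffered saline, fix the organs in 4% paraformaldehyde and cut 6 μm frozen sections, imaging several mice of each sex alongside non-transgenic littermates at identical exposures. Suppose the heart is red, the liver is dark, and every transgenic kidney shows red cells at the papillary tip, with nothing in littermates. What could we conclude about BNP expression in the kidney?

My first thought is that the signal is real. The papilla can autofluoresce, but dark littermates at identical exposures dispose of that. Red cells there are making tdTomato, or made it recently.

Does that mean they make BNP? Short BNP promoters were characterised mainly in cardiomyocytes, and using them as reporters assumes that the fragment reads a cell's transcription factors as the whole locus would. I doubt that carries over to the papillary tip, which is extremely hypertonic and poorly oxygenated. This stress-responsive 1.1 kb fragment could fire there, stripped of its native chromatin and distant regulatory elements. It also lacks BNP's destabilising 3' UTR, so even slight transcription can accumulate as bright, stable protein. A red heart and dark liver don't test any of this.

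I also wonder about the insertion site, since every mouse of one line shares it. Finding the pattern in the other five lines would exclude that, though all carry the same incomplete promoter.

I would conclude only that this transgene is active in the papillary tip, and I think it more likely ectopic than a sign of appreciable BNP production. Before claiming renal expression, I would run Nppb RT-qPCR on dissected wild-type tips, with ventricle as the positive control, and use in situ hybridisation to see whether the red cells contain native Nppb mRNA.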